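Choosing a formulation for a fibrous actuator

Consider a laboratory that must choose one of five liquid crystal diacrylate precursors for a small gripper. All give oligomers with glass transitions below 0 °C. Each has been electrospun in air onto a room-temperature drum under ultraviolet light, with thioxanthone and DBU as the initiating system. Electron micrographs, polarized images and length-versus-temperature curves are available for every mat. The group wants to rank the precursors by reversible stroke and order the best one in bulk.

Before ranking anything, spin the candidates again with the drum surface near 50 °C, provided that this is below each uncured oligomer's measured clearing point. Stroke depends on the alignment present when the network forms. A slowly cured fiber relaxes, fuses or later dissolves, so a ranking of unheated mats may discard a good precursor merely because it gelled late.

Intuition, like an estimate from generic activation energies, favors a cool collector. Yet only crosslinking can fix fibers this soft, and warming appears to help curing more than it helps flow. Faster propagation, greater end-group mobility and reduced oxygen inhibition are the likely causes, although faster drying may contribute.

Heat the drum with an infrared lamp, leaving the chamber near 26 °C. Begin with 0.4 W/cm² at 365 nm, a surface speed of 8 m/s, and 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.

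Obtain spinnability by branching short diacrylates with a tetrathiol, which keeps reactive ends plentiful. The ratio R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) should remain below 0.5. Start near 0.3 g/mL in chloroform, increasing branching and concentration for shorter precursors.

For each candidate, calculate the theoretical crosslink density as (4 − 3R)/(2Mn + RM), with precursor molar mass Mn and tetrathiol molar mass M in g/mol. Multiply by 1,000 for mmol/g. Expect the best stroke at intermediate values, perhaps 1 mmol/g or a little more, because loose networks forget their orientation and tight ones cannot move.

Support for warming is thin and comes from a single chemistry, so treat 50 °C as a starting value and pair each run with an unheated one. After a dichloromethane wash, judge shape by electron microscopy and alignment separately by polarized microscopy. Investigate cure speed first if either is poor. Finally, verify orientation by X-ray scattering and rank the precursors by load-free thermal cycling.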